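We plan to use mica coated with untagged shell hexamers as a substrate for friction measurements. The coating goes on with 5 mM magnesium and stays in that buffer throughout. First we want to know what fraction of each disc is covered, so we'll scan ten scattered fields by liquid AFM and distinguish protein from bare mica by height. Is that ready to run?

You are binding a bendable film straight onto a hard support, which can impose its own geometry. Shell proteins deposited this way may lie flat, probably through adhesion, even if they would form dishes on flexible tags. That matters when the conclusion concerns how the sheet would curve if it were free.

Your conclusion concerns the area occupied on these very discs, in the buffer in which you'll use them. The sheets may well be flattened, but they will still stand some 3.5 nm above bare mica and be counted as covered.

Go ahead as written. Set the threshold near half the layer height and report the covered fraction across your ten fields.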